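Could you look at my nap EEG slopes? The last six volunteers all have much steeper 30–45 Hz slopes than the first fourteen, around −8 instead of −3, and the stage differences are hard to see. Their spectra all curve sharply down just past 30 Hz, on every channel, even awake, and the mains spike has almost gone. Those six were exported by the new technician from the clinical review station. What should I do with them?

Ask for those six to be exported again with the display filters off. They have almost certainly been through a low-pass filter at 30 or 35 Hz, a standard setting for viewing sleep EEG that some review stations write into the export. That would explain the bend on every channel, the missing mains spike and the steep slopes. The stored recordings are usually untouched, so you probably haven't lost anyone, but ask soon in case they get pruned or archived.

If the files are EDF, look at the prefiltering field in the header, although a blank doesn't rule filtering out. The decisive test is to sit with the technician and export one volunteer with the high-frequency and notch filters off, matching the sampling rate, reference and high-pass setting of the first fourteen. The bend should vanish and the mains spike return. Export one of the first fourteen the same way to confirm that you reproduce its slope, then redo the rest.

If the bend survives, check whether the export is downsampling, then whether the acquisition settings changed. Reading the native files directly will get around an export problem, but not a filter applied during recording.

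Should only filtered data exist, leave the six out of the 30 to 45 Hz analysis and report why. They are still useful for staging, spindles and slow waves. You could also fit all twenty over a range well below the bend, perhaps 2 to 20 Hz, as a secondary analysis, though that measures a different part of the spectrum. I wouldn't rely on dividing out the filter response or adding a batch covariate. A fixed filter alone should shift every stage's slope about equally, so if the stage differences really have shrunk, the signal may have reached the noise floor.

For future volunteers, save a research export preset and overlay each new spectrum on the earlier ones the day it arrives.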